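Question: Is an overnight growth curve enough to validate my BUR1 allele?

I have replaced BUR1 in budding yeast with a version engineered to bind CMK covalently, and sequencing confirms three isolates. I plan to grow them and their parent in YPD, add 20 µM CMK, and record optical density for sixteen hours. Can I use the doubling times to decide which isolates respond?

Best answer: That could make you discard good isolates. In liquid, inhibition can fade within one cell cycle, so your fit would mostly describe recovering cells. Agar can keep them inhibited for days.

Spot density-matched threefold dilutions, down to single colonies, on 10 µM CMK and DMSO control plates. After two to three days at 30°C, good isolates should grow well only on DMSO, and the parent equally on both.

For liquid work, blot substrate phosphorylation at 15 minutes or try redosing every 20–30 minutes. Labs report mixed results, so check one isolate in both formats.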